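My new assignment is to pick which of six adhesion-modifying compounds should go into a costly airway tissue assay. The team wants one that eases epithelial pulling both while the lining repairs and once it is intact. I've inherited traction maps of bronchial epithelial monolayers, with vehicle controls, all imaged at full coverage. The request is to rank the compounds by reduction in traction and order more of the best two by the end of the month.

This ranking would cover intact lining only. Vehicle traction can be almost threefold higher at 80% coverage than after closure. A compound that fixes traction midway would look harmful in my files, yet reduce pulling in an open sheet. I can't tell which candidates meet both requirements from one state.

Before ordering, I'll test vehicle and candidates together at about 80% and fully closed, keeping almost closed fields apart. I'll tune seeding so that culture age and exposure match, and begin with two gels per condition in three independent runs.

From root mean square traction under the cells, averaged by gel and then run, I'll get E = ln(T_compound / T_vehicle) at each coverage. I'll put confidence intervals on both values and on their difference. Candidates advance if E is convincingly negative in both states, since an average could hide a sign change.

I'll also chart absolute traction against coverage and density to see whether vehicle or compound accounts for any flip. Such flips have little evidence behind them, and airway cells may differ, but checking costs less than advancing the wrong compound.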